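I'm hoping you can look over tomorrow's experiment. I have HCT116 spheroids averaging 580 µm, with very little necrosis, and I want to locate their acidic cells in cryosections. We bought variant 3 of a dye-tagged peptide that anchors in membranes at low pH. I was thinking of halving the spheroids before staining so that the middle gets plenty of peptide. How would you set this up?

Most people would first try to improve access, assuming that a membrane-binding peptide cannot label the middle. Cutting, however, exposes the interior to medium and disrupts the acidity you want to map. Your peptide, pHLIP, can label intact cores given time, apparently because whatever inserts is held there and builds up.

Leave the spheroids whole and incubate them at 2 µM for 24 hours. Give sister spheroids K-pHLIP, the control that lacks acid-driven insertion. After washing and fixation in 4% paraformaldehyde, cut 5 µm equatorial cryosections and plot background-corrected brightness in 20 µm steps from the surface.

Expect the center to outshine the edge by a wide margin, with a valley between them about 50-100 µm deep. Both peptides should stain the outer 50 µm moderately, so treat that as nonspecific. Your acidic cells lie past the valley, where pHLIP alone increases.

This has been established in just one colorectal line. Should your centers stay faint, vary labeling time and spheroid diameter separately to distinguish inadequate delivery from weak acidification.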